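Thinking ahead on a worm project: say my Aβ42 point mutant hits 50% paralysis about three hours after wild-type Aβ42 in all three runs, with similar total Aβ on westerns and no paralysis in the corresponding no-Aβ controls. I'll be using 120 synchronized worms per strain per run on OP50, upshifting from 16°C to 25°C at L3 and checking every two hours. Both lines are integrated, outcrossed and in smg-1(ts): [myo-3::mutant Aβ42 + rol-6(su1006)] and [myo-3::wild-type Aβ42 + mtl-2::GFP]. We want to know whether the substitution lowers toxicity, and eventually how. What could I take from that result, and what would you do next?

Each Aβ peptide begins as a transcript from an integrated array, stabilized when the upshift inactivates SMG-1. Shared promoter, background, food and staging make induction broadly comparable, and outcrossing removes most unlinked mutations. The arrays still differ in copy number and insertion site, although similar westerns argue against a large difference in peptide supply.

Once made, the peptide can remain soluble, oligomerize or form deposits. Total Aβ does not distinguish these fates, so the substitution could plausibly change toxicity at equal abundance. Muscle damage must then become a failure to move, and that failure must become a paralysis score.

At this step the strains cease to be comparable. The mutant line carries rol-6(su1006), which twists the cuticle and the attached muscles and makes the animal roll, while the wild-type Aβ line carries an intestinal fluorescent marker and crawls normally. Equal muscle damage need not stop these two kinds of movement at the same time, or look the same after prodding. Rolling also reveals the genotype to the scorer. The size and direction of any resulting shift are unknown. The no-Aβ controls show that neither marker causes paralysis alone, but cannot show whether a marker changes its timing once Aβ is damaging muscle.

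The scores finally become a median. With 120 worms and three concordant runs, two-hour checks can reasonably support a three-hour difference, so more frequent scoring would add little. Further repeats would simply reproduce the marker difference along with the substitution.

The result would therefore show that this mutant strain paralyzes later, without yet attributing the delay to its Aβ sequence. The next step is to rebuild the mutant with mtl-2::GFP, obtaining two or three independent, outcrossed integrants with comparable Aβ levels, and score them blind against the existing wild-type line. If the delay persists across those lines, lower toxicity is well supported and work on oligomerization is justified. If it disappears, the marker or original array is the likely cause, and mechanistic work should be shelved.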